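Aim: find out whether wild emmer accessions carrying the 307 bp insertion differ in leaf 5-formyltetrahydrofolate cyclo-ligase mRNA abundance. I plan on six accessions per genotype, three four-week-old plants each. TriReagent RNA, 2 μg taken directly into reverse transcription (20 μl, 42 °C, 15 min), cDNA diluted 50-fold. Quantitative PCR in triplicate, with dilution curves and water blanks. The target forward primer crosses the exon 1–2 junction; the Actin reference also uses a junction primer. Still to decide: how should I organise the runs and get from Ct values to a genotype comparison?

Run both genotypes together on every plate, normalise each plant to Actin, and compare six accession means against six.

The 36 plants, two assays and triplicates need 216 wells, which fit on one 384-well plate with the controls. With 96-well plates, use three, each carrying one plant from every accession for both assays. That takes 72 wells per plate, leaving 24 for water blanks and a pooled cDNA calibrator. Run the dilution curves beforehand, looking for single melt peaks and similar efficiencies of about 90–110%. Harvest the same leaf at the same time of day, and mix genotypes within extraction and reverse transcription batches.

Average the triplicates, inspecting any that spread by more than about 0.5 cycle. For each plant, calculate ΔCt as target Ct minus Actin Ct, then average the three plants within each accession. Compare the two sets of six means with Welch's t-test. ΔΔCt is the insertion mean minus the non-insertion mean, and the fold change is 2^(−ΔΔCt). Convert the confidence limits in the same way, and plot all twelve accession means. If the efficiencies differ appreciably, use efficiency-corrected log ratios instead.

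The accession is the unit because genotype belongs to the accession. Plants measure variation within it and wells measure pipetting, so counting either as independent would overstate the evidence. Testing ΔCt keeps the data on a log scale, where the scatter is better behaved, and the balanced layout lets plate shifts cancel from the comparison.

The RNA has had no DNase treatment, so some genomic DNA may carry over. To matter, it would have to amplify at a level approaching the cDNA, and both assays have a junction primer whose site is interrupted by an intron in the genome. The preparation can stay as planned, and the result will show whether carriers differ in transcript abundance, and by how much.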